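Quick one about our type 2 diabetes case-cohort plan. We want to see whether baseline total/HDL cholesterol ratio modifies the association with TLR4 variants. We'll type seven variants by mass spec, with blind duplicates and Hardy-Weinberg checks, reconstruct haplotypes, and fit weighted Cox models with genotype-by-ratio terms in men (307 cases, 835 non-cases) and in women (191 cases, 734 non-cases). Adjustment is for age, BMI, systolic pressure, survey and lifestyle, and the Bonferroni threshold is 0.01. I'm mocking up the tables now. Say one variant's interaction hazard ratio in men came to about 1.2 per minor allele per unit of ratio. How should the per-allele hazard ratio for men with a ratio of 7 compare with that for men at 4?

I first ask whether anything touching the samples could manufacture this slope. Tube anticoagulants can dilute plasma slightly, but that largely cancels in a ratio. A prolonged tourniquet concentrates both cholesterol measures together, and tube walls bind a negligible share. HDL separation reagents can perform less well in triglyceride-rich samples, but the error would need to stretch or compress the ratio scale substantially, which is unlikely across ordinary samples.

On the DNA side, heparin carryover can inhibit PCR, buffer salts form adducts, and poor resin cleanup or matrix spotting weakens peaks. These mostly produce failed calls. To create an interaction, miscalls would have to track both cholesterol and later diabetes, and I see no reason for that, particularly with satisfactory duplicates and Hardy-Weinberg checks.

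Could splitting by sex mislead me? It could if I called the interaction male-specific merely because it was significant in men and not in the smaller female group. That claim needs a pooled genotype-by-ratio-by-sex test. Splitting by sex as planned does not itself bias the slope among men, however, and this comparison is entirely within men.

With the ratio entered linearly, going from 4 to 7 multiplies the per-allele hazard ratio by 1.2 cubed. I would therefore show it as about 1.73 times as large at 7 as at 4, or 73% higher. The individual values also depend on the genotype main effect: if the per-allele hazard ratio is 1.0 at 4, it is about 1.73 at 7.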